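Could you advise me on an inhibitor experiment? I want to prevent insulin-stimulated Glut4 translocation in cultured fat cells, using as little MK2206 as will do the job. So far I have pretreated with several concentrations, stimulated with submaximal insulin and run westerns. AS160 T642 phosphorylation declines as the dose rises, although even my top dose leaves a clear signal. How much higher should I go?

Going higher now could mean rejecting a dose that already works. Translocation can stop completely with much of that phosphorylation intact, so measure the movement itself.

Express HA-Glut4-GFP at near-endogenous levels and starve the cells of serum for two hours. Give vehicle or half-log steps of 0.01–10 µM MK2206 for an hour, followed by 30 minutes with or without 1 nM insulin. Stain unpermeabilized cells for HA, and score background-corrected HA/GFP in roughly 50 cells per condition across three or more experiments.

Divide the insulin-induced increase at each dose by the increase in vehicle. Pick the lowest dose below a limit fixed beforehand, such as 10%. In mouse adipocytes, expect around 1 µM, even with a visible band.

Then confirm that resistant Akt2-W80A, modestly expressed, restores normal insulin responses at that dose and leaves untreated cells unchanged. Its resistance is uncertain above 1 µM.

Not every lab sees the same pattern, so verify it with your cells and insulin concentration, using westerns only to show Akt engagement.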